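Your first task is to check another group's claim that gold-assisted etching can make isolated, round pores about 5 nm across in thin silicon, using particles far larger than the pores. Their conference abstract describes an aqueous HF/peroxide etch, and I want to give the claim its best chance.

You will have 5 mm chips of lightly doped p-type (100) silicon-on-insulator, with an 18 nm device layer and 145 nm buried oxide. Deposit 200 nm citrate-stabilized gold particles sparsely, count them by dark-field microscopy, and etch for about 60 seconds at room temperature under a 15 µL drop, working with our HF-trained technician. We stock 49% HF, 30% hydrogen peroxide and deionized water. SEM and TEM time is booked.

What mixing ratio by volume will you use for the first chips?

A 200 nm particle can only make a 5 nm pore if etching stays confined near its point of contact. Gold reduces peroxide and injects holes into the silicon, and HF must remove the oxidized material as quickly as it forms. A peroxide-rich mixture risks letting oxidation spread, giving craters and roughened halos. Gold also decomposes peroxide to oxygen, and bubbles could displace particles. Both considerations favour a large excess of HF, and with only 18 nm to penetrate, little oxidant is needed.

The useful quantity to settle is then the absolute peroxide concentration, since a bath can be rich in HF and still strongly oxidizing. A pore 5 nm wide and 18 nm deep has a volume of about 350 cubic nanometres, or roughly 18,000 silicon atoms. Even at 1 mM, a 15 µL drop holds about nine million billion peroxide molecules. Supply sets no practical lower limit, although this says nothing about etch rate or pore shape.

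The working range has had to be found by trial, and no such sum would predict it. On thin silicon over oxide, 200 nm gold moves sideways and cuts slits at around 0.15 M peroxide, despite a hundredfold excess of HF. Halving or quartering that is still unreliable. Round pores of about 5 nm need roughly 20 mM with the HF kept concentrated. This is a narrowly tested recipe, but it applies to this film thickness and particle size.

The first chips should use water, 49% HF and 30% peroxide at 160:320:1, about 19 M HF and 20 mM peroxide. The technician can prepare it fresh from 0.8 mL, 1.6 mL and 5 µL respectively. One chip should be checked for slits by wide-field SEM before the rest are etched, and the peroxide halved if they appear.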